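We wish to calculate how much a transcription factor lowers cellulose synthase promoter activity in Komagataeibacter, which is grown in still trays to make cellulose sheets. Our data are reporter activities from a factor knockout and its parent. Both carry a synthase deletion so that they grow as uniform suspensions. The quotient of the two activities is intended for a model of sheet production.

That quotient could suggest twofold repression where cellulose producers have almost none. Let intact parental activity be A. The knockout multiplies it by R, the synthase deletion by D, and their interaction by I. Your quotient is therefore

(A × R × D × I)/(A × D) = R × I.

D cancels, but I survives any amount of replication. Measure R directly as knockout divided by parent in cellulose-intact strains, grown in still trays and thoroughly dispersed. Divide the deletion pair's quotient by R to estimate I separately. Evidence across species is thin, so I may prove to be one.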